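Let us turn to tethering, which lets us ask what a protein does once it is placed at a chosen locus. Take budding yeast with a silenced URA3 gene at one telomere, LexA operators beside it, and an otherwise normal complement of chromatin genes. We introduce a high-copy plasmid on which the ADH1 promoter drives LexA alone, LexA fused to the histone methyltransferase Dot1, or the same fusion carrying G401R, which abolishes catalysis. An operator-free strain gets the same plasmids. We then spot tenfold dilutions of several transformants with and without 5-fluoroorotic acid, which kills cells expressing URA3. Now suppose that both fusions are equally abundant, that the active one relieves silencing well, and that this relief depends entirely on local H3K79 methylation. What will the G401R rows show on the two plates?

I start with what tethering relies on. It grew up around separable transcriptional activation domains, which do little until brought to DNA and whose inactive versions bring nothing useful with them. Dot1 is an enzyme that finds nucleosomes unaided, and these cells still have their own copy, so I should check both assumptions.

Could the dead fusion recruit native Dot1 and get the reporter methylated anyway? That would need an association stable enough to supply much of the activity of a directly tethered enzyme. Such rescue is a real concern with obligate oligomers, but Dot1 can methylate nucleosomes as a monomer. LexA does dimerize, but that only pairs one G401R fusion with another, since native Dot1 has no LexA portion. Nor should the native enzyme do the job unassisted, because it is equally present in the silenced starting strain. I think this rescue is unlikely.

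What about action away from the operators? Excess active Dot1 weakens telomeric silencing, so high-copy ADH1 expression could cause some derepression without tethering, which the operator-free strain would reveal. G401R cannot add methyl groups anywhere, though. It might compete with native Dot1, but to change my prediction it would have to lower global methylation enough to draw Sir proteins away from the telomere. The native enzyme normally methylates most H3, and a mutant that merely competes for transient binding to abundant nucleosomes is unlikely to undo that. Any such effect would also appear without operators.

Since relief is stipulated to depend entirely on local methylation, I expect the G401R rows to look like LexA alone, with or without operators. They will grow throughout the dilution series without 5-fluoroorotic acid and grow well with it, because URA3 stays silenced. The active tethered fusion will grow on the control plate but poorly or not at all on the drug.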